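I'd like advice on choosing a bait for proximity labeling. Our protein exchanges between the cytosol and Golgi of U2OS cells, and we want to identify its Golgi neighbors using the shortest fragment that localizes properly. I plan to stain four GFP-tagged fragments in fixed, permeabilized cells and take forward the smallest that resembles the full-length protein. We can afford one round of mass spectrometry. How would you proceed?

A bait picked from those stains could spend your one run on cytosolic neighbors. A cycling protein can look properly localized after processing despite losing most of its targeting, as is known for a GBF1 truncation in HeLa cells. Processing can also erase targeting and make you discard a good fragment. That is reason to measure yours alive first.

1. Express the fragments and full-length protein at matched, near-endogenous levels, with GFP alone as the cytosolic baseline.
2. Apply 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Acquire unsaturated live confocal images at 37°C that capture the dim cytosol, and define the Golgi from the dye.
4. After background subtraction, divide summed Golgi GFP by summed cellular GFP for 20–30 cells per construct, drawn from separate transfections.

Experience with fixation differs among labs, so verify your staining against these numbers before using it later in the project. Take forward the shortest fragment whose live share is close to that of the full-length protein.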